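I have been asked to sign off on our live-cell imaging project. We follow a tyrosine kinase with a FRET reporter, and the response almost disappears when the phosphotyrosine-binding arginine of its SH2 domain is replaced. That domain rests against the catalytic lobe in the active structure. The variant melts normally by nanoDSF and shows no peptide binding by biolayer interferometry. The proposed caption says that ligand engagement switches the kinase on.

Before approving that caption, I should compare ligand-free ¹H-¹⁵N HSQC spectra of ¹⁵N-labelled wild-type and variant SH2 domains under identical conditions. Replacing the arginine could disturb the kinase-activating surface while leaving melting unchanged, and the reporter would fall silent either way. I'll calculate Δδ = √[ΔδH² + (0.14 × ΔδN)²] per residue, then map vanished peaks and shifts about two standard deviations above background onto the active structure. Changes confined to the pocket support our caption. Changes reaching the interface leave the cause unresolved, although they don't prove that the contact is weaker.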